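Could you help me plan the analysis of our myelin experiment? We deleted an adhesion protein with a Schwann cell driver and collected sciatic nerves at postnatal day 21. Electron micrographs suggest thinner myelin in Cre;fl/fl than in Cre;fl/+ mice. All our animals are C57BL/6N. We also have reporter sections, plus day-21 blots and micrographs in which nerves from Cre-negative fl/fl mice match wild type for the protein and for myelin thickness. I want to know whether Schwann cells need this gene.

Comparing Cre;fl/fl with Cre;fl/+ is the usual route, and its weakness is that an allele damaged by its own insertions can produce a defect without any deletion. That matters when homozygotes are untested in the tissue concerned. Yours have normal nerve protein and myelin without Cre, at the same age and in the same strain, so go ahead with the comparison you have.

1. Code the images to hide genotype, and sample fields systematically from the same level of each nerve.
2. Calculate each fiber's g-ratio by dividing axon diameter by the outer diameter including myelin. Higher values mean relatively thinner myelin.
3. Plot g-ratio against axon diameter, so that a shift in axon size is not mistaken for a change in myelination.
4. Estimate the genotype difference and its confidence interval with the mouse as the unit of replication.
5. Use your reporter sections to state which cells recombined.

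If the thinning holds up and labeling follows the expected pattern, conclude that the Schwann cell lineage needs the gene for normal myelin thickness.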